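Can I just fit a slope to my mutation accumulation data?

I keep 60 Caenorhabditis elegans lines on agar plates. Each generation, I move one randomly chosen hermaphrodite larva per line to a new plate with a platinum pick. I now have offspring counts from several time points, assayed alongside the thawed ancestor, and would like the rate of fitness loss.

Data like yours arise as repeated bottlenecks let mutations drift to fixation with little selection. When microbes are passaged, a colony grows between bottlenecks, and always sampling its center or edge selects for different traits, so the whole colony needs resuspending. Your lines pass through one random animal every generation, leaving no colony region to sample.

Go ahead with your slope. Divide offspring counts by the ancestral mean from the same assay, regress on generation number, and let slopes vary among lines. Report the average slope, its confidence interval, and any extinctions.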